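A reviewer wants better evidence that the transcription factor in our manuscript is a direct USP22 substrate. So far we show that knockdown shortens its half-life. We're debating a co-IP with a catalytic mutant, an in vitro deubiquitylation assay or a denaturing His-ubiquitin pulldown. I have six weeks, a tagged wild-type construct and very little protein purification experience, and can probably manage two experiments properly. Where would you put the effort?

I'd do the denaturing His-ubiquitin pulldown and the in vitro assay. The first shows that USP22 controls the factor's ubiquitylation in cells, and the second addresses directness, whereas a co-IP only shows association. Order the C185S mutant now, since both need it.

For the pulldown, compare control, knockdown and rescue with knockdown-resistant wild type or mutant. Give 10 µM MG132 for four to six hours, lyse in 6 M guanidine, capture on nickel beads and blot for your factor. Include a sample without His-ubiquitin.

For the in vitro assay, skip bacterial purification, because USP22 alone is barely active. Immunopurify it from HEK293T cells, ideally coexpressing ATXN7L3 and ENY2, without NEM or other cysteine protease inhibitors. Isolate the ubiquitylated factor separately under stringent conditions, then combine them for one to two hours at 37 °C in Tris-buffered saline with 5 mM DTT. Wild type should remove the smear while the mutant leaves it.

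Test the enzyme prep by week two, using ubiquitylated H2B as a positive control. If it's inactive and you can't buy active complex, substitute the co-IP and soften the word "direct" in the manuscript. Run wild type and a tag-only control beside the mutant, since a catalytic mutant can sometimes lose a substrate that wild type binds.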